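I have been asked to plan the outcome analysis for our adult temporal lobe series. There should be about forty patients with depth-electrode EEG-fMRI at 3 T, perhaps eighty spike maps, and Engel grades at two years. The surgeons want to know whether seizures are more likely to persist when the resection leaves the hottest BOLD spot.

My first thought is a table of peak removed against peak left. But "left" would mix maps with no cluster resected, which usually go with poor outcomes, and maps with a lesser cluster resected, which often go with good ones. I must separate them.

I'll threshold positive responses at z > 3.1, cluster P < 0.01, then require 0.0813·z1 + 0.6135·(z1 − z2) > 1 of the two leading cluster peaks. That should leave about forty maps.

Against the coregistered cavity, I need four bins. The first has the peak inside. The second has it outside but within 2 cm, with its cluster overlapping. The third has only a weaker cluster resected, and the fourth has none. The middle two, probably around sixteen maps, get separate rows marked indeterminate.

Labs don't all get the same result, so before predicting anything I'll check bins three and four here, with one entry per patient and resection volumes alongside. My main test will be Fisher's exact, bin one against bin four, on Engel I–II versus III–IV.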